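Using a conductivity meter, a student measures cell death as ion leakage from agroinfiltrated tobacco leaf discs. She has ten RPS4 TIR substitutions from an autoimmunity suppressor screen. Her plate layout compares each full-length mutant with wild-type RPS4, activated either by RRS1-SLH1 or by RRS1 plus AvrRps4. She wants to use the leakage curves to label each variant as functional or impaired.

**Would a wild-type leakage curve show that a variant is undamaged?**

No. The overexpressed pair can kill cells despite a TIR defect, under either trigger. Measuring that death more precisely does not remove the masking.

**What should she add to the experiment?**

She should express every substitution in the autoactive fragment, RPS4(1–250)-GFP, without any partner or effector. Each leaf should also carry the wild-type fragment and GFP alone. She should follow leakage from equal numbers of discs as death develops, inspect the remaining patches near day three, and immunoblot fragments and full-length proteins from tissue taken before collapse.

**How should she label a variant whose fragment accumulates normally but repeatedly gives low leakage, while its full-length form behaves like wild type?**

She should label it impaired, because a defect in either assay is sufficient. Only variants that pass both are possible passengers. Whether this defect caused suppression in Arabidopsis still needs crosses. The fragment's response to harmless changes is poorly known, so a neutral variant would strengthen her interpretation.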